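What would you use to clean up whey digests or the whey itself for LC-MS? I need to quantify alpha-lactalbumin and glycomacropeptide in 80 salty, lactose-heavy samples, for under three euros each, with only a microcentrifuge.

I'd digest the whey directly and desalt on homemade C18 StageTips, spun in your microcentrifuge. Salt and lactose wash through, and the tips cost well under one euro each. Avoid TCA or solvent precipitation, because glycomacropeptide (GMP) can stay in the supernatant.

Dilute about 20 µg of protein into 50 mM ammonium bicarbonate. Reduce with 5 mM DTT for 30 minutes at 56 °C, alkylate with 15 mM iodoacetamide, and digest overnight at 1:50. Acidify to below pH 3 with TFA. Condition a tip containing three discs with acetonitrile, then 0.1% TFA, and load 5 to 10 µg at roughly 1,500 g. Wash three times with 100 µL of 0.1% TFA, elute with 20 µL of 60% acetonitrile, and dilute fifteenfold in 0.1% formic acid.

GMP needs the most thought, since trypsin gives few useful peptides, and glycosylation, phosphorylation and genetic variants split the signal. Glu-C is worth comparing. Its sequence is also shared with kappa-casein, so remove residual casein at pH 4.6 first.

Before committing all 80, check spike recovery in your saltiest samples, aiming for 80 to 120%, and take both protein calibrants through the whole procedure. If your LC has a trap and divert valve, washing to waste for two to three minutes can replace the tips.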